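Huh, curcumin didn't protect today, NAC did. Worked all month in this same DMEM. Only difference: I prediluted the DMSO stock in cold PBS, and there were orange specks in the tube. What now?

The curcumin almost certainly precipitated in the cold PBS, so your cells got much less than intended. It is barely soluble in aqueous buffer, and those orange specks are your missing dose. NAC working tells you the assay itself was fine.

Discard that dilution and go back to the method that worked all month. Thaw the DMSO stock fully, check that it's clear, and add it straight to prewarmed medium while mixing, just before dosing. If the volume is too small to pipette, make the intermediate dilution in DMSO, keeping final DMSO at your usual level, ideally 0.1% or less, and matched in the controls. Keep it out of bright light, and if your treatment medium normally contains serum, have that in first because it helps keep curcumin dissolved and stable.

Look at the dosing medium under the microscope for crystals before using it. If it's clear and protection still doesn't return, make a fresh stock from powder. Record today's curcumin wells as a dosing failure with visible precipitate, and repeat with the usual controls.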